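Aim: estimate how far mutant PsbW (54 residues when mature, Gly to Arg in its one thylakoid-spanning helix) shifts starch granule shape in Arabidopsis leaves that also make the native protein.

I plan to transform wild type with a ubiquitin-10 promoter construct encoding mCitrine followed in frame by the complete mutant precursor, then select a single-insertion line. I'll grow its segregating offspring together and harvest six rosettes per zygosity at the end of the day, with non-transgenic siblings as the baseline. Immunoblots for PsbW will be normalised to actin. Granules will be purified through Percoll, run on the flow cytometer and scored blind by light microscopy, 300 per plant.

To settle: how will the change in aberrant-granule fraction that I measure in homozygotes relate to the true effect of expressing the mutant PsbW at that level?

Let's draw the fusion from its N terminus: mCitrine, transit peptide, thylakoid-targeting signal, mature PsbW. N-terminal tagging suits proteins whose front end carries no address. PsbW is made in the cytosol and needs its transit peptide at that end to engage the chloroplast import machinery. We have put roughly 27 kDa of folded protein ahead of it, so most or all of the fusion should remain outside the chloroplast or be degraded.

We might also worry that such a large tag would disturb insertion or partner binding in the thylakoid. However, the fusion is unlikely to get that far, and any that was imported and processed would lose the tag with its presequence.

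Could the blot warn us? Only if we check band sizes. Native PsbW will still appear, and a fusion band shows expression without establishing location.

We should therefore expect homozygotes to resemble their non-transgenic siblings, with a change near zero that underestimates any true effect of mutant PsbW in thylakoids. We should rebuild with the untagged mutant precursor, put any fluorescent marker in a separate cassette, and include a matching wild-type PsbW transgene. Before scoring granules, we should confirm mature mutant protein in thylakoids, for example by targeted mass spectrometry.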